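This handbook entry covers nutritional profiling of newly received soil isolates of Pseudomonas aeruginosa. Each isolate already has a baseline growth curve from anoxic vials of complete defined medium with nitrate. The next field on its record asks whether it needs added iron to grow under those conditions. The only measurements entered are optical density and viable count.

1. Leave iron out of one set of vials and give a matched set 5 µM Fe(II). Withholding the nutrient directly tests the need for it.
2. Confirm that the record asks only about growth. Omission becomes misleading when the goal is starvation transcripts, because nitrate-respiring cells almost stop dividing with little rise in PrrF or pvdS. That work calls for replete medium plus the Fe(II)-binding protein calprotectin, which supports growth and induces both. Here growth is the endpoint, so omission is appropriate.
3. Use acid-washed glass and a washed inoculum, because stray iron can conceal a requirement.
4. Purge and stopper the vials to keep cells dependent on nitrate. Start both sets at OD600 0.05 and follow them at 37°C.
5. Restore iron to a stalled vial. Outcomes vary between laboratories, and recovery checks that iron was limiting in yours.
6. Record a requirement if growth depends on the supplement. Do not write "starvation response," since neither arrest nor low cellular iron would establish one.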